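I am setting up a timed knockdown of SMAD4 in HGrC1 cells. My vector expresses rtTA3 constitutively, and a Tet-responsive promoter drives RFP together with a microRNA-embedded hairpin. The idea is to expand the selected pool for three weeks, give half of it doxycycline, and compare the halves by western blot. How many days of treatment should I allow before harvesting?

Check whether SMAD4 is already depleted before choosing a harvest day. HGrC1 carries the Tet-Off activator tTA as part of its immortalization machinery. It binds the same operators as rtTA3 but works when doxycycline is absent, so your hairpin will probably be expressed throughout expansion. Both halves could then give equally faint bands, making an effective hairpin look useless.

1. Blot the untreated pool beside parental cells and an identically selected non-targeting control. Bright RFP with reduced SMAD4 before treatment points to ongoing knockdown.

2. Transfect parental cells with a Tet-responsive reporter that has no rtTA. A strong signal that falls with doxycycline indicates resident tTA.

3. Measure RFP at 0, 24 and 48 hours with and without the drug. I expect little increase, although that is reasoning from the mechanism and needs testing with your construct.

If the hairpin is already on, longer treatment will not give you an unperturbed starting point. For timed depletion, transfect siRNA, use a cumate switch, or choose a host whose derivation involved no tTA.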